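Anyone displaying a receptor on yeast would assume that keeping its whole extracellular region is safest. However, a short water-repelling segment left beside the cut can spoil display, probably by causing aggregation, and trimming further helps.

Likewise, a protein missing part of a region may be dead, while one missing all of it works weakly, possibly because the leftover piece misfolds. Each time, an incomplete removal is the more harmful one.

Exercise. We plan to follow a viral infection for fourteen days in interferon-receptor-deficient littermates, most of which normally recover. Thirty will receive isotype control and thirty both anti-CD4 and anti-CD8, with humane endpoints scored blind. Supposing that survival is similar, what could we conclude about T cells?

Solution. Only complete removal is tested, which eliminates any disruptive remnant along with everything else. A lone subset would correspond to the leftover segment, so here it is the intermediate cases that need adding. Declaring T cells irrelevant could overlook two substantial effects.

We could conclude only that no net survival effect of losing both was detected. Doubly depleted mice can survive significantly better than singly depleted ones, for uncertain reasons. Laboratories' results are mixed, so check by running control, anti-CD4, anti-CD8 and combined groups together from the beginning. Extend follow-up to about three weeks, with daily weights and final tissue virus. Stop only when confidence intervals for all three depletions exclude worthwhile effects.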